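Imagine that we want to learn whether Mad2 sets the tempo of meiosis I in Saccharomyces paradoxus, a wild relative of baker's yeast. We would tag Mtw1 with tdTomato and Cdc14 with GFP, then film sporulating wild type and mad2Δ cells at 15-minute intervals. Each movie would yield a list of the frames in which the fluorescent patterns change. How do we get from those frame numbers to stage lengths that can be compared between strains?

Begin with what each signal reports. Kinetochores recluster at prophase exit, at time R. The cluster splits in two at time S, conventionally the start of metaphase I. Cdc14 leaves the nucleolus at time C. Anaphase I begins at time A, for which C is only a proxy.

The approach to splitting lasts S − R, and metaphase I is scored as A − S. Using C − S for metaphase assumes that C equals A. The total usually quoted is

C − R = (S − R) + (C − S).

Two consequences follow. First, if Cdc14 comes out before splitting, C − S is negative and cannot be a duration. Second, a fall in that term can outweigh a rise in S − R. Suppose one cell splits 30 minutes after reclustering and releases at 75, while another splits at 60 and releases at 45. The second looks 30 minutes faster overall, although it took twice as long to split.

Both things happen in meiosis I of Saccharomyces cerevisiae SK1. There, mad1Δ and mad2Δ often release Cdc14 first and are slow to split, while wild type and mad3Δ show neither behavior. Whether S. paradoxus does the same is unsettled, so start with a procedure that does not assume the order.

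1. Record R, S and C independently in each cell.
2. Compare S − R between strains on its own.
3. Plot every C − S, looking for values below zero.
4. Add mad3Δ to show what checkpoint loss alone does.
5. Obtain a separate estimate of A. Bulk loss of the cohesin subunit Rec8 marks anaphase I onset in SK1 mad2Δ, so try it first, in sister strains carrying Rec8-GFP and Mtw1-tdTomato.
6. Confirm in each genotype that this loss comes after splitting and accompanies poleward kinetochore separation.

Where that check passes, take bulk Rec8 loss as A and report A − S alongside S − R.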